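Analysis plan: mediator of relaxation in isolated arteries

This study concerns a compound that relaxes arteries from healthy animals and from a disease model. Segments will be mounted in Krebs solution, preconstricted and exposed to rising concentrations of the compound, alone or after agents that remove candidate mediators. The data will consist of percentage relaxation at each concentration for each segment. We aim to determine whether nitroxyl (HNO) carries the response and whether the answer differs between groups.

Keep EDTA in the buffer throughout, and show in every group that L-cysteine inhibits a known HNO donor before interpreting an unchanged curve. Simply adding the scavenger is insufficient. In healthy rat mesenteric arteries without a chelator, 3 mM cysteine can barely affect Angeli's salt even when given minutes earlier, whereas EDTA restores inhibition. Copper-dependent conversion of HNO to nitric oxide (NO) is the likely but unproven cause.

1. Prepare Krebs with about 26 µM EDTA. The evidence covers only one donor and vessel type, so use the positive control to confirm that this amount is enough.
2. Record full, parallel curves to the compound and Angeli's salt, each with and without 3 mM cysteine added five minutes beforehand.
3. Run all four conditions in each group. Cysteine can work in diabetic arteries while failing in healthy ones in the same chelator-free buffer, so that contrast alone cannot establish a change of mediator.
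4. Probe NO separately with 100 µM hydroxocobalamin, added 15 minutes beforehand. Expect it to shift the NO donor DEA/NO roughly four- to eightfold. This arm cannot validate the cysteine test. ODQ cannot separate the species, since it reduces responses to both.
5. Fit pEC50 and maximal relaxation. Calculate ΔpEC50 = control pEC50 − scavenger pEC50, and fold shift = 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximum. Count either a rightward shift or a lower maximum as inhibition.
6. Interpret each group separately. If both agents are inhibited, HNO is supported but unproven, as cysteine can also inhibit sulfide donors. If only Angeli's salt is inhibited, the data argue against extracellular HNO. If neither is inhibited, the assay has failed.
7. Label any earlier null obtained without chelator or positive control as inconclusive, state its buffer and repeat it with EDTA. Clear inhibition seen without EDTA remains valid.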